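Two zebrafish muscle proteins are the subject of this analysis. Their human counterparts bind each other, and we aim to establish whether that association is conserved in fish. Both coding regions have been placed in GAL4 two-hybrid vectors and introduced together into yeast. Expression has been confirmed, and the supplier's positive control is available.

The primary outcome will be the proportion of viable co-transformants that turn on the reporters. True binding sometimes registers in just one colony in five to twenty, although evidence on how widely this applies is thin. Six blank colonies would therefore settle nothing, and mixed inocula would obscure the proportion. We will score 100 separate colonies for the pair and for each empty-vector control. Conservation will be supported by an excess over background, assessed with Fisher's exact test and repeated after fresh transformation. Uniform growth is not required. Rare positives will be checked by pull-down.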